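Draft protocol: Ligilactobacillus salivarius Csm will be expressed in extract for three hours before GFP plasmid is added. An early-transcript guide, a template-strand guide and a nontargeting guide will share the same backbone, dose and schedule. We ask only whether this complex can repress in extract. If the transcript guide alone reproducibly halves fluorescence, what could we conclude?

Comments: Competition for ribosomes wouldn't explain the drop, since the controls carry the same load.

Giving one component a lead can change what an assay detects. Pre-expression helps Cascade but, for reasons still obscure, can erase Csm repression, which is why screens should start with simultaneous addition and early targets. To mislead you, however, it needs a negative result or a question about strength. You suppose a positive and want only a yes or no. Any repression lost wouldn't alter that yes, so analyse as usual:

1. Subtract the mix-only blank and normalise to the nontargeting guide.
2. Compare three independent experiments by Welch's t-test.
3. Report guide-dependent repression in extract, without repeating on another schedule.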